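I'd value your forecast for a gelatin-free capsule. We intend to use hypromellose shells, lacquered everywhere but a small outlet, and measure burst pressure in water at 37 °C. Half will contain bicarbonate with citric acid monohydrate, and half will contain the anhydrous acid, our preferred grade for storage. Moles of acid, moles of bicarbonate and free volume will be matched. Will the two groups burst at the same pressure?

Most people would ask whether changing grade changes the amount of gas available, but matching the moles takes care of that. What remains unmatched is how long a water-sensitive wall must wait for its load. If such a wall is deteriorating while pressure rises, two charges with equal capacity can break it at quite different pressures, since the slower one meets a weaker wall.

Behind lacquer, where outside water is scarce, the anhydrous acid is likely to be the slower one. With gelatin shells, taking the water out of the monohydrate slows pressurization and removes roughly three fifths of the burst pressure, probably because the outlet softens for longer. Hypromellose also swells and dissolves, so I suspect your anhydrous group will burst later and lower, though by how much is unknown. Judging by your preferred grade, you might reject a usable shell material.

To find out, record whole pressure curves for at least five capsules per group, noting lag, slope and where each fails. Also pressurize empty shells from an air line after short and long soaks. If the outlet is weakening, the long soak should lower its breaking pressure. Should both checks point that way, keep the monohydrate and seek a few days' shelf life by filling and heat-sealing in foil at 15–19% relative humidity. If anhydrous acid is essential, test an enteric coat over the body and outlet, allowing 30 minutes in simulated gastric fluid for pressure to build before transfer to intestinal fluid.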